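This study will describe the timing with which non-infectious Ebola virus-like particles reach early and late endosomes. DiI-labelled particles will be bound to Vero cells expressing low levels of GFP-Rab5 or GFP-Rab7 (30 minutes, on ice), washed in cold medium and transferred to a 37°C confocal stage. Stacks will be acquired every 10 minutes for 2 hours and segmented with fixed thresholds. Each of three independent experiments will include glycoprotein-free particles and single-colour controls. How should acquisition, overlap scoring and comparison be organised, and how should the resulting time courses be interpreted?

Let's start with the clock. Ice gives us a common starting point, but it also depolymerises microtubules and stiffens membranes, so could it distort uptake? Recovery takes roughly minutes, whereas endosomal delivery takes tens of minutes or more. To change our reading, the disturbance would have to persist across several frames, which is unlikely after 30 minutes of chilling. Every group also gets the same treatment, so we can keep this step.

Next we consider chance overlap, since Rab7 vesicles crowd around the nucleus. This could inflate late values, but it should be modest if we score individual objects in three dimensions, and we can estimate it by shifting one channel locally within the cytoplasm. DiI can also remain in endosomal membranes after fusion, which matters little for arrival but means we cannot claim that the particles are intact or have fused.

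So we proceed as planned, defining zero as transfer to 37°C and taking a stack immediately. We image whole cells with sequential channels switched line by line, use the single-colour controls to check bleed-through, and keep settings and thresholds fixed. For each cell and time, we score the fraction of DiI particles whose centres lie within a filled GFP vesicle outline, subtract chance overlap, and record total particle counts. Those counts matter because glycoprotein-free particles may bind less well. We then compare onset, half-maximal time and amplitude between particle types within each of the three experiments. We expect Rab5 overlap to rise first and then level off or fall, with Rab7 overlap building later, and probably less delivery without glycoprotein. We read these curves as population timing of arrival and residence after rewarming, resolved to about 10 minutes, since separate cells report each marker and individual particles cannot reliably be followed between frames.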